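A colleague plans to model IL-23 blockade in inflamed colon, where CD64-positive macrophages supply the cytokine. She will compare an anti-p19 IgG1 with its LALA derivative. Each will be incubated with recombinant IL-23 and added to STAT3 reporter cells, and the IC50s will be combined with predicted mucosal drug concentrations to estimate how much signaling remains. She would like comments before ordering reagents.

Measure both antibodies with IL-23-producing cells in the well before fixing the model's potency terms. The proposed assay will give the two much the same IC50. In co-culture with CD64-positive THP-1 producers, however, wild-type IgG1 is some 5 to 20 times more potent, an advantage that depends on Fcγ receptor binding. I suspect that the producers hold antibody where it can trap their own output, though I would not write that into the equations.

Run full titrations in THP-1-reporter co-culture and against conditioned medium, with a common reporter, an isotype control and both variants on each plate. Repeat with human IgG, since the mucosa contains it and it may erode the difference.

Do not simply multiply the soluble LALA value by ten. The ratio compares the variants within co-culture, and either may have moved from its soluble IC50.

If the gap is confined to co-culture, enter each variant's own IC50 from the IgG-containing co-culture, and run a no-gap scenario alongside to cover the possibility that colon behaves differently.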